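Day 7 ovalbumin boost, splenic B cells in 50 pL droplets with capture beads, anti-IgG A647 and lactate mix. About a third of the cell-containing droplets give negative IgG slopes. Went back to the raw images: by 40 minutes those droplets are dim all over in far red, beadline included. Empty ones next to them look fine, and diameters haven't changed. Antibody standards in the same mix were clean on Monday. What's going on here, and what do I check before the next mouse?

Most likely those B cells and the lactate mix together are destroying your A647, probably by oxidation, though the mechanism is unsettled. That would spare empties and cell-free standards. Ordinary bleaching would hit empties too, and a hook effect wouldn't dim everything.

Before the next mouse:

- Run spare activated cells with and without mix. Flag whole-droplet A647 losses above the median plus three standard deviations of occupied, mix-free droplets.
- Repeat with mix and 10 mM N-acetylcysteine, as a 30-minute pretreatment and in the droplets. Rescue supports oxidation, but use it only diagnostically, as it may alter metabolism.
- Run cell-free IgG standards with 0, 0.1, 1 and 5 mM lactate, with and without enzymes, for an hour, to test the chemistry alone.

If confirmed, try Alexa 488 anti-IgG with live cells, falling back on another lactate chemistry or separate runs. Report the faded fraction and record its IgG as unmeasurable, not zero. Just discarding it would probably lose your more glycolytic cells.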